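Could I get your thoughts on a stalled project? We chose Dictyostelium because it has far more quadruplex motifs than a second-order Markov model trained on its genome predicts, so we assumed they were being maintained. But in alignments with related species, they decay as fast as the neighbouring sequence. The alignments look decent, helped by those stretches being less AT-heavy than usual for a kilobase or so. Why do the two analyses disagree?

They probably disagree because the Markov model expects too few motifs. Dictyostelium is about 78% AT, and a single genome-wide model averages away the GC-richer patches where G-runs arise much more readily. Your kilobase of unusual composition points straight at that, so the ordinary decay rate is probably the better guide.

1. Test local composition first. Retrain on each motif's surroundings, or shuffle dinucleotides in 1,000 bp windows across the genome. The best scale is uncertain, so also try 200 and 500 bp, though small windows can absorb real signal because the motif supplies its own Gs. If observed over expected falls towards one at 1,000 bp, the conflict is gone. Above-average GGG-run density in the flanks, or similar enrichment of a three-tract control pattern under your original model, would support this.

2. Check what the patches are. In this genome, higher GC often means exons or retrotransposons. Add synonymous codon shuffles for exons and analyse repeats separately. Coding flanks are themselves constrained, so compare decay with matched G-runs in the same or similar genes.

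3. If an excess survives, that alone doesn't show maintenance, but check whether you are measuring the right kind of conservation. Loops can change and motifs can shift while folding potential persists, so score whether the orthologous window retains any motif, against GC-matched controls.

If neither enrichment nor retention survives, I'd drop genome-wide maintenance as the premise. Any motifs retained across several species would still be candidates for CD and mutagenesis, which could make a smaller, sounder project.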